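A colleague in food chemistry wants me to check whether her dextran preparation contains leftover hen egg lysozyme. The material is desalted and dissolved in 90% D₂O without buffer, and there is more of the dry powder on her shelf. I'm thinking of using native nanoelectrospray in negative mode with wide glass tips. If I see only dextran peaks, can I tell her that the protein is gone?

Dextran-only spectra can arise even with plenty of protein present. In unbuffered 90% D₂O sprayed through wide tips, a small basic protein's negative ions vanish, while dextran is largely spared. Lysozyme is small and basic, so I could wrongly pass her material.

If I were tied to this solvent and polarity, I'd compare an otherwise identical H₂O aliquot and try 1 µm tips, which work for isolated protein but are unproven for mixtures. Since there's spare powder, I'll dissolve some in H₂O and search for lysozyme there.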